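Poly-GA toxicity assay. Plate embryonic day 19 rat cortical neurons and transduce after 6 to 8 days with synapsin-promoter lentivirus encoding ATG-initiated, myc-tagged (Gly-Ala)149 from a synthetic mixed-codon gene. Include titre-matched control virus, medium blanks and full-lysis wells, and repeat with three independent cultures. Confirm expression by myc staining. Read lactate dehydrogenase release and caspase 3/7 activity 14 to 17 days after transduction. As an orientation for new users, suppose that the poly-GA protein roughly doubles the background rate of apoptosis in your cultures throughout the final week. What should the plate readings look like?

Consider what a transduced neuron goes through. It accumulates poly-GA over days, and during the final week it faces twice the usual chance of entering apoptosis. Once it commits, its caspases are active for some hours. With few phagocytes to clear it, it then loses membrane integrity and spills its lactate dehydrogenase (LDH). The caspase assay therefore samples cells dying around the time of reading, while LDH reflects deaths over a longer period.

One worry is that the dying could be over before you look. That would matter for an early burst, but here the raised rate persists, so new neurons keep entering the caspase-positive state. Depletion of the culture is also minor. At a rough background of 1 to 2% per day, a week leaves the poly-GA wells with only about 7 to 13% fewer living neurons than controls. Cancelling the doubling would take a background near 10% per day, which would mean visibly failing cultures.

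The other consideration is the medium around those neurons. It contains LDH from earlier deaths and non-apoptotic damage, while feeding removes enzyme and some activity decays. These effects change the size of the difference but should not reverse it. A complete medium change just before sampling could erase the signal, so feed all wells alike and leave a few days before collection.

Expect both readings to be higher with poly-GA than with control virus. After blank subtraction, caspase 3/7 activity should approach twice the control, falling somewhat short because of basal activity in surviving neurons and glia. LDH should also rise, probably by less, roughly 1.3 to 1.8 times depending on feeding history, and stay well below the full-lysis value. Most neurons should still be alive and myc-positive if transduction was efficient, so modest increases in a largely intact culture are what new users should look for.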